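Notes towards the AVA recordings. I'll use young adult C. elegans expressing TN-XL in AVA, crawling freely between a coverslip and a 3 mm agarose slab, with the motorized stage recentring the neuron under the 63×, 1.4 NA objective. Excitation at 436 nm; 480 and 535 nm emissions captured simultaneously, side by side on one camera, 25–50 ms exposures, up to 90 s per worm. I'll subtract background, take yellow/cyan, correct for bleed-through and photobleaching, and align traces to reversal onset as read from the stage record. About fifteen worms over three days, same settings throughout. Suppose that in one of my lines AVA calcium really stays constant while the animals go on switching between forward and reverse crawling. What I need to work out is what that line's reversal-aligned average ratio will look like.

With constant calcium, I expect a flat average ratio through reversal onset, apart from noise.

Movement is the thing that could spoil this, since it is locked to reversal and any consistent artefact would survive averaging. The neuron will shift, blur and drift out of focus as the worm changes direction, so brightness may vary considerably. However, cyan and yellow come from the same sensor and are captured in the same exposure. If defocus removes 20% of the light, it removes very nearly 20% from each, and the quotient stays put. To mimic a transient, movement would have to affect the colours unequally, and in the same direction across animals. Background subtraction removes the main route for that, and recentring keeps the cell on nearly the same part of each half of the camera. Remaining focus differences between colours should be small beside a real AVA response. Bleaching is slow and corrected.

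So this line should give an essentially flat trace, with no sustained rise during reversals, even if the individual channels dip together.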